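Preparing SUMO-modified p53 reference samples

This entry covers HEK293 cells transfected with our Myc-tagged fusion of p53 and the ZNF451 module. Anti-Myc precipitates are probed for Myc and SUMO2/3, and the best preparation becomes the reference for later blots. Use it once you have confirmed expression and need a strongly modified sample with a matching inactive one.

Most people first reach for MG132 to preserve conjugates, but here it can lower the yield.

1. Grow transfected cells for 24 to 48 hours without proteasome inhibitors, which probably starve the module of free SUMO2/3.
2. Prepare the inactive sample with both SUMO-interacting motifs mutated, because one surviving motif can sustain activity.
3. Lyse cold with 20 mM N-ethylmaleimide to stop SUMO removal.
4. Check SUMO2/3 divided by Myc against a parallel MG132-treated dish, since laboratories disagree about the effect. Change the default only for a repeatable gain.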